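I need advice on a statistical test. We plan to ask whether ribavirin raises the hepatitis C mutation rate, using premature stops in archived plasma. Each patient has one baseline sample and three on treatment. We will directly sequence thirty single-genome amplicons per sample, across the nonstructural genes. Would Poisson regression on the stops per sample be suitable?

PCR errors are the usual fear, but direct sequencing of single-genome amplicons largely avoids them. My concern is that the model expects independent events, while successive samples from one population can contain the same family. An inherited change then gets entered anew every time a descendant is caught.

Stop-bearing hepatitis C genomes can leave descendants, probably by borrowing proteins from intact genomes. A stop present at baseline could thus be credited to ribavirin three times over. Repeats would inflate whichever period they fell in and make the comparison look too precise.

Build a table of events before fitting anything. Check for excess G-to-A changes at tryptophan codons in APOBEC3 contexts, paying attention to context because ribavirin also favours that substitution. Model any editing targets separately, and merge repeats there only with evidence of shared ancestry.

For all other sites, pool the patient's four samples, group stops by position and substitution within each lineage, and count each group once. With 120 genomes, independent polymerase errors should hardly ever coincide. Assign each event to its first appearance, remembering that it may have arisen earlier. Then fit your regression, using the possible stop-creating substitutions in all genomes as the exposure, and show the uncollapsed fit for comparison.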